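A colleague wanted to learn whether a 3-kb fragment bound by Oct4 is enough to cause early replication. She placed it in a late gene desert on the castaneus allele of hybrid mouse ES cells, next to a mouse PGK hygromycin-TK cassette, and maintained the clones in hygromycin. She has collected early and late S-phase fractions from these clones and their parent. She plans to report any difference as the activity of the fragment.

On review, this design cannot assign a shift to the fragment, because mouse PGK driving that short marker can itself bring replication forward. She should rebuild with sequence-verified human PGK, which supports selection and rarely alters timing. The transcript must remain short and terminated, since human PGK also advances timing when it drives a long gene. She should then make matched lines with and without the fragment. No promoter is guaranteed neutral in her gene desert, so the line lacking the fragment must match the parent within replicate variation.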